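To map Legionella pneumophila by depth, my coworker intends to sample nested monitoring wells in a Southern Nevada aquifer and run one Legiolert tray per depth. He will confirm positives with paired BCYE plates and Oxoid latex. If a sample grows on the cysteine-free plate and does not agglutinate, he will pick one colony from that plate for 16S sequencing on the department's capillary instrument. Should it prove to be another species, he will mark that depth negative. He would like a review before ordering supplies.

The rejection rule needs changing. In this region's groundwater, some Legiolert wells that hold L. pneumophila give scant, slow growth without cysteine and no latex reaction. Roughly two thirds of all samples growing without cysteine can be expected to confirm.

Sequencing one colony does not make rejection safe. The pattern might reflect an atypical strain, or a lookalike sharing the well with latex-nonreactive L. pneumophila that still needs cysteine. In the second case, he would correctly identify the lookalike and wrongly clear that depth. Testing the well fluid covers both cases and avoids at least two days of isolation.

He should call these samples presumptive and spin 1 mL from a large positive well at 13,000 × g for 2 minutes. The pellet goes into 200 µL molecular-grade water for 10 minutes at 95°C, and 1 µL of that goes into a 10 µL species-specific mip qPCR.

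I recommend ordering mip reagents in place of the sequencing. He should map a depth as positive when its fluid confirms, and reject a presumptive tray only after more of its positive wells test negative.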